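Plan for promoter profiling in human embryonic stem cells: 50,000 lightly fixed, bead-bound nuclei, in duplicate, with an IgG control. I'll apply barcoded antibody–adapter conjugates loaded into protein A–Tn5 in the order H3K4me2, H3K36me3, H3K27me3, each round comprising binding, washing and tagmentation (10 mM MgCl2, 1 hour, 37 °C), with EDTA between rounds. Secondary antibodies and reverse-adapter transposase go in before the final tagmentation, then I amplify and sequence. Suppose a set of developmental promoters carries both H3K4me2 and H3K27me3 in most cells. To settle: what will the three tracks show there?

I'll follow one doubly marked promoter through to its reads. In the first round, the H3K4me2 conjugate binds and its transposase inserts barcoded forward adapters nearby. Tn5 holds on to the cut ends and the chromatin is fixed, so the DNA should stay in the nucleus through the EDTA and washes. The H3K36me3 round should do little here, since that mark lies mainly in transcribed gene bodies.

By the third round, could the DNA be used up or blocked? The H3K27me3 epitope is still there, because tagmentation leaves histones intact, but some linker DNA is now occupied. To erase the later signal, the first round would have to take nearly every usable site on nearly every copy. Each transposome inserts only once, tagging is incomplete, and I have roughly 100,000 copies of each promoter. Polycomb domains also usually span several kilobases, extending beyond the H3K4me2 peak. Some local loss is plausible, but disappearance is not.

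Could the signal acquire the wrong label? The barcode is attached to its antibody, and enzyme that has reacted cannot insert again, so carryover should be small with proper washing.

Finally, a fragment amplifies only if it has a forward adapter at one end and a reverse adapter at the other. Pieces between two forward insertions are left behind, and each surviving fragment reports just one mark. Provided the secondaries recognise all three primaries, this costs some yield, but different copies will be recovered under different barcodes.

I therefore expect both marks to show at those promoters: H3K4me2 concentrated around the start site, overlapping a broader H3K27me3 domain, with H3K36me3 near the IgG background. H3K27me3 may be somewhat weaker than in a single-target run, so I wouldn't read relative heights as stoichiometry. The bulk overlap will reflect the co-marking, although it would not by itself prove that both marks share a cell or nucleosome.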